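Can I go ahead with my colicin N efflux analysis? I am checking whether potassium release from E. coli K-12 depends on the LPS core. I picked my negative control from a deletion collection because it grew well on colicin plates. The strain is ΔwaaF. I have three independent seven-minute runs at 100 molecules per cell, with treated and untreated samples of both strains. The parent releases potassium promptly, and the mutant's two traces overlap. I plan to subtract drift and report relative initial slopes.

**Best answer:** These traces arise when colicin binds its LPS receptor, reaches the inner membrane and opens pores that let potassium escape. A strain that cannot build the receptor should show only its ordinary drift during a short, low-dose run.

A control chosen from plates can mislead when its deletion merely restricts precursor supply, as with galU. Enough receptor may remain for nearly normal efflux, even though growth suggests some resistance. Your strain lacks WaaF, the transferase that adds the second heptose, so its core stops before the required glucose regardless of precursor supply. Your overlapping traces also show that it behaves as a negative control in the very assay you are using.

Go ahead as planned. Zero each trace at colicin addition, subtract the matching untreated drift, and divide the mutant's corrected initial slope by the parent's. Report the ratio with its variation across your three runs. You can conclude that efflux at this dose and duration depends on the part of the core missing from ΔwaaF, and you need no replacement control.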